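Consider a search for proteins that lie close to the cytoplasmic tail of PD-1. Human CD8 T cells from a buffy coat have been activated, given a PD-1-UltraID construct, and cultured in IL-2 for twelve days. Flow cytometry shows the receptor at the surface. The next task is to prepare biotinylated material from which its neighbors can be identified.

Cells of this kind call for a generous dose and a long exposure. Although UltraID labels cell lines in 10 minutes at 50 µM biotin, primary T cells may show no signal under those conditions despite good expression. Supplement their normal medium to 500 µM and incubate for 16 hours, shortening this to around 2 hours to follow receptor engagement. Omit any prior biotin depletion, which can stress the cells. The optimum for PD-1 must be found empirically, by blotting lower doses and shorter exposures next to an unsupplemented sample.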